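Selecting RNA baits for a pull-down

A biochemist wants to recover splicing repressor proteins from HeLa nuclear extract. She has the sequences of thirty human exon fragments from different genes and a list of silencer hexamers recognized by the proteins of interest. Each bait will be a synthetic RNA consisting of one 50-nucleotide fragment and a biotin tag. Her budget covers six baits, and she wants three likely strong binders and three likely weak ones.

The ordinary measure, motif density within each fragment, is appropriate. Surrounding sequence matters when the task is to tell real exons from pseudo-exons in a long transcript. In that setting, real exons tend to be poorer in silencers than their adjoining introns, and an internal count misses the difference. These baits, however, contain only the fragment. The introns that border it in the genome are no part of the molecule on the bead and cannot contribute to its binding.

She should therefore scan all 50 nucleotides of each sense sequence, mark the bases lying within at least one listed hexamer, and divide the number marked by 50. The three highest fractions identify her likely strong binders, and the three lowest supply the comparison baits.

Because folding can hide a motif, it is sensible to inspect predicted structures before ordering. She can then incubate equal molar amounts of each bait with extract, include a beads-only control, and assess recovery by immunoblotting.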